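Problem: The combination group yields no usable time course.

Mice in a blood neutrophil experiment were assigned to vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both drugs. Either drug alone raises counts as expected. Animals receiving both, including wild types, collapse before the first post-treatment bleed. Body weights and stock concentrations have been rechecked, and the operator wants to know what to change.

Likely cause: The drugs may have been premixed or injected back to back. Simultaneous delivery at these doses can be rapidly lethal even in normal mice, so healthy single-drug groups offer no assurance. The mechanism is unknown, documentation is scant, and other labs report mixed outcomes. Check your dosing records before accepting this explanation.

Remedy: Stop dosing and get veterinary help for affected animals. Revise the procedure so that AMD3100 precedes intravenous CXCL1 by 20 minutes, an interval at which the same doses have been tolerated. Give comparison groups vehicle on that timetable too.

Test the revision on a few mice using your own routes and predefined humane endpoints. Keep them under constant observation after CXCL1. If distress recurs, stop and reassess dose, route and interval.

Confirmation: Count neutrophils at baseline and at one, two and three hours. Combination animals should stay well and exceed both single-drug groups. A roughly additive rise of 10- to 14-fold, up to about twice the single-drug response, is normal and gives no reason to shorten the wait.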